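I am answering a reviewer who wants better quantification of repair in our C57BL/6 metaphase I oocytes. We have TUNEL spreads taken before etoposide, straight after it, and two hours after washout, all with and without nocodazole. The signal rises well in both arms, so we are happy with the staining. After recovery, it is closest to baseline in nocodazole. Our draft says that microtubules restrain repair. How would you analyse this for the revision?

The usual analysis treats lost TUNEL signal as repaired DNA, but here that can rank the arms backwards. Damaged bivalents recovering without microtubules become disorganised and can label weakly despite persistent breaks, probably through poor enzyme access. Good staining straight after etoposide does not validate the later samples, and undamaged chromosomes stay normal in nocodazole.

First, score cruciform bivalents in your existing spreads, and distrust intensity comparisons wherever structure differs. Then repeat all six conditions, staining some oocytes for SMC3 and SMC4 axes and lysing others for alkaline comets. Include neutral comets if the manuscript specifies double-strand breaks.

Compute (recovered − undamaged)/(freshly damaged − undamaged) per assay and replicate. Your claim survives only if nocodazole lowers this fraction in the comets too. Expect persistent tails instead. The chromosome-to-pole ratio of phosphorylated MDC1 will test for impaired recruitment, and taxol offers a contrast with better preserved structure.

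If new experiments are impossible, write that the decrease probably reflects reduced labelling of altered chromosomes and establishes neither improved nor impaired repair.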